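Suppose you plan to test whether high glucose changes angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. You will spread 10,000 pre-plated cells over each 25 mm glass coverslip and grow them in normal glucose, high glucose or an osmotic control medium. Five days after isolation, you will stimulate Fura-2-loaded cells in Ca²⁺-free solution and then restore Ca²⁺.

**1. Most people would simply compare the groups as planned. Why does that fall short?**

At about 20 cells/mm², even controls will be myofibroblast-like, with weakened Ca²⁺ release and no measurable entry. Any inhibition of entry by glucose would be invisible.

**2. What does measuring entry require?**

Local density must exceed about 300 cells/mm², even for single-cell analysis.

**3. How should you plate?**

Put the 10,000 cells on dry glass in a 10 µL drop, at most about 6 mm wide. Add medium after 1–2 hours in a humidified incubator. Compare crowded fields with matching nuclear counts.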